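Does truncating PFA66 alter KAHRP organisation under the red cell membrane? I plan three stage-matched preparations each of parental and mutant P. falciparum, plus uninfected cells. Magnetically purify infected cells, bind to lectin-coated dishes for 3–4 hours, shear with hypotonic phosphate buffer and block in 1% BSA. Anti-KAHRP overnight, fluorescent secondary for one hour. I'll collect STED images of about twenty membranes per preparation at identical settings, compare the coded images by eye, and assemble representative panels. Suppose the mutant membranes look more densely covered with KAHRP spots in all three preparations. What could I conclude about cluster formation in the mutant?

If I reported increased cluster formation and turned out to be wrong, where would the error have entered? I notice that the membranes stay unfixed through overnight antibody incubation, so bivalent antibodies could gather KAHRP into spots. Uninfected cells, having no KAHRP, could not reveal that. However, knob KAHRP is firmly anchored to the membrane skeleton, so I doubt that patching would create most of the pattern. Fixing some membranes immediately after shearing would check it.

The weaker step is going from looking densely covered to having more clusters. STED resolves a few tens of nanometres, while a knob is roughly 100 nm across, so one enlarged or elongated assembly can appear as several spots. Larger or more accessible clusters also look brighter, bringing faint ones into view at identical settings. Merely widening spots by 40% doubles their coverage without adding any. Coding and repetition would faithfully preserve that impression, and altered size or shape is at least as plausible as altered number when a co-chaperone is disrupted.

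I could therefore conclude that the mutant still forms membrane-associated KAHRP clusters and that its staining pattern appears reproducibly denser, consistent with altered organisation. I could not yet conclude that it forms more clusters or forms them more readily. I would measure clusters per square micrometre, their size, shape and spacing, and total fluorescence per membrane area across a range of thresholds. That would help separate additional clusters from enlarged ones, fragmented ones or simply more retained KAHRP.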